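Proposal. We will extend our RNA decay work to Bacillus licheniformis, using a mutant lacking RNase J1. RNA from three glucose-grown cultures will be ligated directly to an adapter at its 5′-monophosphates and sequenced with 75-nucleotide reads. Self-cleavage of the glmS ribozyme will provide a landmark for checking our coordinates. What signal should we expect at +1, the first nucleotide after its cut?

Review. Most readers will worry that the cleaved RNA is destroyed too quickly, but your strain lacks J1, the enzyme expected to clear it.

My concern is that a single chemical marker must vouch for the product. Wherever that is so, material without the marker is scored as missing. Vesicles from mouse B cells show the pattern: after stimulation with interleukin-4 alone, blots reliably detect the surface protein CD9 but not CD63 or CD81, for unknown reasons, so requiring the wrong one rejects real vesicles.

Your required marker is the phosphate, and the ribozyme leaves a hydroxyl. Unmodified product will be invisible, and you might take any nearby peak for the landmark and wrongly adjust every coordinate.

There is a specific reason to suspect such a peak. In J1-deficient B. subtilis, an unidentified activity trims two nucleotides from this product and exposes a monophosphate, leaving +1 nearly empty and +3 prominent. Your species may use another offset, or none. Please split the RNA and add a cDNA circularization library, which captures ends whatever their phosphorylation. If trimming occurs, that library should reveal +1 while the ligation peak lies downstream. Measure the offset, and check your coordinates against the original end.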